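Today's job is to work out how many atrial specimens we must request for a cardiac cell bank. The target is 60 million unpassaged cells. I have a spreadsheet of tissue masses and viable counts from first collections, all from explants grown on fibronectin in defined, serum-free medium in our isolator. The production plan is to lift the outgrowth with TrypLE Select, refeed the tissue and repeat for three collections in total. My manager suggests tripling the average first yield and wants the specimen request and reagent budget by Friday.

The whole request depends on that factor of three, which assumes the dishes remain adhesive. Even a brief TrypLE treatment can leave a poor surface, probably by removing fibronectin, and defined medium may supply no replacement. Later collections can then collapse while the tissue is still releasing cells. Under the present plan I should count only the first harvest, which means requesting about three times as much tissue as my manager expects.

It makes more sense to restore the coating. At each collection we will drain the medium, wash with calcium- and magnesium-free saline, and apply 1× TrypLE Select at 37°C until the cells lift, stopping by about seven or eight minutes. We will dilute and recover the suspension and wash away leftover enzyme without moving the explants. Then we will cover plastic and tissue with 10 µg/mL fibronectin in saline for 30 minutes at 37°C, exchange it for complete serum-free medium, and incubate until nearly confluent. I will schedule a week per round, although uninterrupted 5% oxygen and 37°C may shorten that to two to five days.

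At 5 mL per 100 mm dish, two recoatings add 100 µg of fibronectin per dish to the budget.

I still cannot assume full recovery. Support for the remedy is limited, and the problem may depend on the setup. I need a pilot with several donors, each split by mass between plain feeding, recoating, and feeding with 10 µg/mL fibronectin in the medium. I will record viable cells per milligram, divide each later harvest by the first, and check whether cells spread or bunch around the tissue.

Yield per specimen will then be mass × first-harvest cells per milligram × (1 + second-harvest ratio + third-harvest ratio). Dividing 60 million by that and rounding up gives the request. Friday's provisional figure will set both ratios to zero.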